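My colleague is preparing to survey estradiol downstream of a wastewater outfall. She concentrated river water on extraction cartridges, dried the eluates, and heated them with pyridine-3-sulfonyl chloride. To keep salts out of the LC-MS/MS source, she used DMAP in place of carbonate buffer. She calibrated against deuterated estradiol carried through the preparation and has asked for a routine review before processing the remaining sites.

She should switch to quinuclidine free base in acetonitrile, supplying enough to neutralize all the HCl. It should deliver carbonate-level yields, whereas DMAP gives less than half as much of this derivative and around two thirds with dansyl chloride. Her deuterated standard hides that shortfall, and dilute sites could become unquantifiable. DMAP's usefulness with an activated aryl fluoride does not transfer to every reagent. The evidence is slim, so she should confirm the choice in equally spiked river extracts, comparing absolute product areas against carbonate after desalting both the same way.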